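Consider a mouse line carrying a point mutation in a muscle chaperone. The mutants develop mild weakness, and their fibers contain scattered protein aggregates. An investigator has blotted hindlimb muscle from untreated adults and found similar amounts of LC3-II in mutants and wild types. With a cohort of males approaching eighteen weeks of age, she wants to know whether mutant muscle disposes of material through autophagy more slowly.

Begin by proving that colchicine raises LC3-II in fed wild types from your own colony. Untreated muscles can hold equal amounts of LC3-II while turning it over at different rates, and blocking clearance exposes that difference only if the protein builds up. It usually does in fed mice, but experience differs between laboratories for reasons that remain unknown.

1. For the pilot, give 0.4 mg/kg colchicine or vehicle intraperitoneally at 0 and 24 hours, leaving chow available. Dissect the tibialis anterior at 48 hours and blot for LC3-II.
2. If the rise is clear, assign each genotype to fed vehicle and fed colchicine groups on that schedule. Calculate numbers from the pilot's variance, since five per group detects only large effects.
3. If there is no rise, or you are asking about induced flux, add matching groups fasted during treatment. Do not escalate the drug, as 0.6 mg/kg can be fatal.
4. Obtain explicit approval before fasting. Two days without food can cost about a fifth of body weight and reach humane endpoints. Provide water, monitor closely, and pilot the shortest fast that yields accumulation. The combination has been used in males of four to five months, and weak mutants may not tolerate it.
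5. Run both genotypes on the same blots, load generously (100 µg per lane has worked), and normalize to a loading control.
6. For every genotype and diet, subtract the vehicle mean from the colchicine mean to obtain flux. Test the genotype-by-colchicine interaction within each diet.
7. Support any difference with vesicle counts from electron micrographs, and check LC3 mRNA for altered transcription. Avoid relying solely on p62, which can increase in fasted muscle.

A fasted difference establishes only altered induced flux. When fed wild types accumulate nothing, report basal flux as unresolved. Treating cultured myotubes with 200 nM bafilomycin A1 for 3.5 hours may then reveal a basal difference.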